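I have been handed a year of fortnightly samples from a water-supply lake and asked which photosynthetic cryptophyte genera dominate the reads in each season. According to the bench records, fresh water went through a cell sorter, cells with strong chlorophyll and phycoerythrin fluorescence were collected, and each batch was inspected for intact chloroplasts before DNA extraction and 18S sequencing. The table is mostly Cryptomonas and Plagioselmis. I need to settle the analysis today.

A genus name on an 18S read does not establish that the cell had a chloroplast. In DNA from whole lake water, colorless cryptophytes may be filed under photosynthetic genera and survive the removal of the recognized heterotrophs, CRY1 and Goniomonas. That affiliation is only inferred, but with bulk filters I would want my seasonal curve to come from cells scored for plastids.

Does that apply to this DNA? These cells were selected by their pigment fluorescence and inspected for chloroplasts before extraction. Any colorless population was left behind at the sorter, whatever name the database would have given it. Plastid status is already settled for every date, so I have no reason to request more microscopy.

I will do the ordinary analysis. I will check the blanks, retain the photosynthetic cryptophyte assignments, divide each genus's reads by their total and plot the shares by date. The caption will say that these are read proportions within the sorted pigmented fraction. That answers the question I was given.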